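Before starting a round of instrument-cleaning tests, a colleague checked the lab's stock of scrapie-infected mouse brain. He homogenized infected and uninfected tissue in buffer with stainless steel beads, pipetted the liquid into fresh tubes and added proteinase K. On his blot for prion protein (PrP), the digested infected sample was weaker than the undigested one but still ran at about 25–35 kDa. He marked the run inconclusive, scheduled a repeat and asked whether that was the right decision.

His decision is right. Weaker bands at unchanged positions can represent resistant PrP when the protein has been dried onto steel and digested while still attached. His beads served only to break up wet tissue, and the enzyme acted on liquid that had been moved to fresh tubes. In suspension, proteinase K should destroy normal PrP and trim the disease-associated form by about 6–8 kDa. A lane that stays at full length therefore points to incomplete digestion.

The repeat should follow the conventional procedure.

1. Split both infected and uninfected homogenates into portions with and without enzyme, matching the tissue content so that the lanes can be compared.
2. Use fresh proteinase K, since the previous aliquot may have lost activity, and confirm that the buffer contains no protease inhibitors. A reasonable starting point is 25 µg/mL for 30 minutes at 37°C.
3. Add reducing sample buffer and heat at 95°C for 10 minutes. Continue to handle the samples as infectious.
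4. Load equal tissue equivalents and probe with an antibody against the PrP core, because trimming removes the N-terminal region.
5. Read the controls first. Both undigested samples must show PrP, and the digested uninfected sample must be blank. If it retains signal, titrate the enzyme until it clears.
6. Call the stock positive for resistant PrP if digestion moves its bands from roughly 25–35 kDa to roughly 19–30 kDa. These ranges overlap, so compare the whole set of bands with the neighboring undigested lane.

If the uninfected sample clears and the infected sample also goes blank, he should check the stock's identity, the amount loaded and the enzyme dose before using it. A blank lane would not show that the material is free of infectivity. If the shifted core appears with clean controls, he can proceed to the cleaning tests.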